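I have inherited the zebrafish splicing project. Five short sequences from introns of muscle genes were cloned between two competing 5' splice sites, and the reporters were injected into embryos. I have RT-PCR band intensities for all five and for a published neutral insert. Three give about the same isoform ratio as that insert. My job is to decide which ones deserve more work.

A quick write-up would call those three inactive, when they and the reference might all suppress the intron-proximal site. An insert chosen for lacking exonic enhancers and silencers can still carry an intronic element. For now, I will mark them unresolved.

I need six to nine unrelated, length-matched controls, screened across their junctions for conserved intronic motifs as well as exonic ones. Screening misses some activity, so I will measure them all, openly reclassify any whose motif predicts its shift, and average the rest. That also checks whether this thinly documented bias applies in fish.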